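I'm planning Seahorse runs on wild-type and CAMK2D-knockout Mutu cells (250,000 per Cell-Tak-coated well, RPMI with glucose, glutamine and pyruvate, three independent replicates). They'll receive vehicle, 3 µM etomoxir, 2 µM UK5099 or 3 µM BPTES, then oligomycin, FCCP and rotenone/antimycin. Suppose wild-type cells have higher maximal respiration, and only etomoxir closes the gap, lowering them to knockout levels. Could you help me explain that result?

The interpretation depends on whether etomoxir is acting through CPT1, which admits long-chain fatty acids to mitochondria. It can also inhibit complex I and disturb coenzyme A metabolism, but those effects generally need tens to hundreds of micromolar. At 3 µM it should inhibit CPT1 substantially with little of either. General respiratory poisoning should also depress the knockout, so convergence on the knockout level argues against it.

You haven't added fatty acids, but that needn't prevent their oxidation. Cells arriving from serum-containing culture carry lipid stores that can supply a short run, particularly when FCCP raises demand.

The likeliest explanation is that CAMK2D supports long-chain fatty acid oxidation, which provides the extra maximal respiration in wild-type cells. Etomoxir removes that contribution, while the knockout already largely lacks it. The gap persisting with UK5099 and BPTES suggests that pyruvate import and glutaminase don't account for the difference, although both genotypes may still use those fuels. The result doesn't distinguish reduced lipid storage or mobilization from reduced mitochondrial import or oxidation. Comparing respiration on palmitate-BSA would help locate the defect, and restoring CAMK2D would confirm its role.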